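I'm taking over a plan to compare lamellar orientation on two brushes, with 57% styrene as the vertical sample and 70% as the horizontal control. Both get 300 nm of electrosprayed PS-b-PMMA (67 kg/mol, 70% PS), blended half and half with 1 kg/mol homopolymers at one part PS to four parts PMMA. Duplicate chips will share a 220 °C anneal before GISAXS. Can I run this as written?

Total PS is 0.45, so lamellae are reasonable. What bothers me is that both labels are borrowed from a simpler material. A control is only known if its behavior survives the change of recipe, and an ingredient that heads for an interface can rewrite that interface's preference.

The short chains probably do so here. Flat lamellae with PS against the brush would deny the abundant PMMA homopolymer any contact, while standing lamellae would accommodate both homopolymers. My supposed horizontal control could scatter just as I expect the vertical sample to, and I'd conclude that the grafting had failed.

The plan needs revising. With so much very short homopolymer, a roughly 70% styrene brush gives mostly vertical lamellae, even at 300 nm, and horizontal cylinders, despite the rules for neat films. I'll relabel those chips as expected vertical, and the 57% chips as unknown. For a horizontal control, I'll use neat lamellar copolymer on bare oxide. I'll call a film vertical only if it shows in-plane peaks at integer multiples of the primary position without a ring, and a cross section shows lamellae standing all the way down.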